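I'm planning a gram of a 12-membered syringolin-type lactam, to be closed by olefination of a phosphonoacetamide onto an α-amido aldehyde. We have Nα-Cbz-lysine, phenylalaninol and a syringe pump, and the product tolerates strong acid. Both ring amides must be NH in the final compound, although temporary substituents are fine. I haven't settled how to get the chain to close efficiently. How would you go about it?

Your chain has two amides that could take a removable group to promote folding, and they lie at very different distances from the electrophile. Whenever bulk is used to shape a molecule, it also occupies space that a reaction may need. Near the bond being formed, that cost can exceed the benefit.

With both amides bare, your substrate closes in only about 20% yield. It is tempting to put 2,4-dimethoxybenzyl (Dmb) on the central one, as a hinge, but that nitrogen adjoins the aldehyde's α-carbon. There it can cost you the cyclization altogether, probably by screening the carbonyl.

Use the lysine ε-nitrogen, and alkylate it before adding the phosphonoacetyl group. Reductive amination with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol takes one night at 40 °C. Follow with 2 equivalents of diethylphosphonoacetyl imidazolide, couple phenylalaninol with PyAOP and DIPEA, and oxidize with 1.2 equivalents of Dess–Martin periodinane.

Pump the crude aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, finishing near 5 mM. Overnight stirring should give about 80%. Four hours in 9:1 TFA/thioanisole at 50 °C then removes the ε-Dmb along with Cbz.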